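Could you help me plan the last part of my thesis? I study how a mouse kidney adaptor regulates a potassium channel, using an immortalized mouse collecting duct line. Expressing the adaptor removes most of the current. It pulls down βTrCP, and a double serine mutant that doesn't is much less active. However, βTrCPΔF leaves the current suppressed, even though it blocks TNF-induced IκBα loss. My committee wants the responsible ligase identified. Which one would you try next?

I would stay with βTrCP. Your IκBα blot shows that the construct protects IκBα, but it can do that and still fail to rescue another dependent target, however much you transfect. This is documented only narrowly, in human cells, so here is how to find out in yours.

1. Express suppression as current density without adaptor divided by current density with it. One means no suppression. Use matched controls for every condition, since βTrCPΔF might lower current by itself.

2. Apply MLN4924 and, separately, dominant-negative Cullin1. If both relieve suppression, an SCF complex is implicated.

3. Put most of your effort into deleting Btrc and Fbxw11 together. These encode βTrCP1 and βTrCP2, and either a surviving paralog or the remnant after knockdown could suffice. Verify each allele by sequencing, with subcloning for mixed traces, rather than trusting antibodies. Cells lacking βTrCP2 may grow poorly. Should early cuts give no clones, cut within the WD40 repeats, bearing in mind that some activity may remain.

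4. Build two stable derivatives, each expressing one paralog. Suppression that fades on deletion and returns on restoration establishes the requirement, even if it overshoots. Only one paralog may work well, much as HIV-1 Vpu depends chiefly on βTrCP2.

5. Record with both adaptor versions in every line. The wild type should lose its advantage in the knockout and regain it with add-back. If it keeps an advantage, those serines may also support binding to something else, such as trafficking machinery. Suppression common to both suggests an additional mechanism without this ligase.

6. Carry IκBα as a dependent control, add a channel that the adaptor ignores, and vary your channel's expression. Pair blots with recordings, because a channel spared from degradation can remain stranded inside the cell.

Change candidates if the verified knockout protects IκBα while current stays suppressed. If βTrCP is required, claiming that it ubiquitinates the channel itself will take separate biochemistry.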